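A marker earns the word "specific" against a limited set of alternatives, and elsewhere it may admit others. Today's reading gave me two examples.

In fetal mouse gonads changing sex, ovarian granulosa cells are counted by having the protein Foxl2 and lacking Sox9. Another cell population expands in these gonads and satisfies the same rule, swelling the count.

In fly larval brains, fluorescence supposedly marks mutant cells that have lost a repressor gene. Stem cells can also silence the intact gene, probably epigenetically, so nonmutants glow and dilute the mutant effect. Both tallies absorb outsiders.

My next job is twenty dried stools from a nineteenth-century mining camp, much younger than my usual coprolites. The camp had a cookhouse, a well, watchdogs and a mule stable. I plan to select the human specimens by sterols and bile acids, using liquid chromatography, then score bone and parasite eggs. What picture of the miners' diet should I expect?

My lipid rule is the Foxl2 stain or the glow, and the watchdogs could be the outsiders. Prehistoric coprolites with human lipids can be rich in dog DNA, possibly because dogs ate human food or faeces. For younger material this is only a suspicion, but I might credit the miners with too much offal and too many animal parasites. Unlike a cell's genotype, though, DNA in a stool can come from dinner, so a conflict won't prove the lipids wrong.

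A human profile cannot settle the producer, so I'll check host DNA in every selected stool, however ordinary. I'll extract 0.25 g of interior, shotgun sequence 2–4 million reads, and compare dog and human counts with blanks and soil. Where dog DNA dominates, I'll record "possibly canine" and leave that stool out of the miners' diet.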